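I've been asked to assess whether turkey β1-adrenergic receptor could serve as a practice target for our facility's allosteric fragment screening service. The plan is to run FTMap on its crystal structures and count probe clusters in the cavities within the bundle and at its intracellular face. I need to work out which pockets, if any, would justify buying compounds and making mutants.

My instinct is to demand 16 clusters, but that figure belongs to soluble proteins. A sizeable minority of true GPCR allosteric pockets miss it, including the intracellular site of modulator-free β2. A count near ten would not justify my dismissing this bird's receptor.

So I need ranks, taken separately for each structure. I'll give the seven-helix domain to FTMap and FTSite and retain anything either puts in its first three. Next I'll total hot spots centered within less than 5 Å of each other, in all pockets, and add whatever climbs into the top three, though that step has yet to prove itself on new sites. The adrenaline pocket and lipid sites get set aside.

I can also map β2 from a structure with a potent modulator, deleting that ligand first, alongside a druggable soluble control. If the control misses 16, I'll review my setup. If only the pocket misses, the cutoff is unsafe, but I won't know why. Ranking's successes are mostly with modulator-bound crystals, so my turkey candidates need bench evidence. I'll order compounds and mutants to test the ranked shortlist.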